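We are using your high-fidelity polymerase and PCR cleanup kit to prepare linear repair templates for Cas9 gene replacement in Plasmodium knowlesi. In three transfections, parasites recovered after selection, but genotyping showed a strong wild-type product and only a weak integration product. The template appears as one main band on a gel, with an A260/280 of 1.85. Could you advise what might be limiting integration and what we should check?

The likeliest limit is inefficient Cas9 cutting, which lets unedited parasites survive selection. P. knowlesi lacks classical end joining, so wild-type survivors have usually escaped cutting, though they can also dominate when repair is poor. Please sequence the guide and its genomic target, including the PAM, and try two other guides. Also confirm that the donor lacks the target site and that your drug kills untransfected parasites.

Next, check donor design and quantity. Arms of 500 to 800 bp are ample beside the cut. If yours lie kilobases away, use at least 800 bp before adding a second cut, as longer arms can recover much of the lost efficiency up to about 5 kb from the cut. Aim for about 20 µg of donor with 10 µg of Cas9 plasmid. Your gel and A260/280 are reassuring, but absorbance can overestimate yield, so measure by fluorometry and sequence the product. If A260/230 is below about 1.8, add a wash and dry spin, or ethanol precipitate, to remove salts.

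The replacement may also impair growth. If the integration band fades between early and later samples, clone early or use a conditional approach.

The quickest way to separate these is to transfect a proven guide and donor alongside, prepared with the same reagents. Success points to your guide, design or locus, while failure points to preparation, delivery or selection.

Your existing cultures may still yield the line, since band strength is a poor measure of editing. If the integration PCR uses a primer outside the homology arm, estimate the edited fraction by qPCR and clone from the best one.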